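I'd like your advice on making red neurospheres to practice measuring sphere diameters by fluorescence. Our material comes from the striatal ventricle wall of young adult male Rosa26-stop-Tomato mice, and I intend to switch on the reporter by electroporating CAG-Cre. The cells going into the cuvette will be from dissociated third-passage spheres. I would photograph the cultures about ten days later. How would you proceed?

Your approach is fine. Electroporation fails to label spheres when the plasmid is delivered from the ventricle of an adult mouse, where it marks surface cells that do not form them. Your cells are already growing as spheres and will be pulsed in suspension, so the population you want is directly exposed to the DNA.

Make a single-cell suspension, electroporate CAG-Cre with your usual neural stem cell settings, and return the cells to medium with EGF. Photograph and measure the red spheres on day ten.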